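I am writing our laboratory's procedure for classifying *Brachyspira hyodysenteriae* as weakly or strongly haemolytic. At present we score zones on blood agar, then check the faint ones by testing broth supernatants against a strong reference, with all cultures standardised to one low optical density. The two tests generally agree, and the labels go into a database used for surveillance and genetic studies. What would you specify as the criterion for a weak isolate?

Specify that it must be clearly less haemolytic than the reference at both a low and a higher culture density. Certain strains reach full activity only as the culture thickens, and both of your present tests can miss them.

Have staff collect supernatants from independent cultures at OD600 0.25 and 0.55, each within about 0.05, with matched strong and weak controls. Check by pilot growth curves that these points suit your medium and photometer. Measure lysis of washed sheep erythrocytes as 100 × (sample − broth)/(detergent − broth), diluting when it saturates. Require a separate comparison at each density, corrected for multiple testing and judged against control spread.

Give the database three outcomes for these candidates. "Weak" means lower at both densities. "Strong in capacity, density dependent" means the isolate caught up. "Unresolved" covers low-density results alone, including your existing weak entries. Retest those outside the main weak lineage first, alongside one inside it.

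How many will change is unknown. The upper density is provisional, so allow a further harvest whenever activity is still rising.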